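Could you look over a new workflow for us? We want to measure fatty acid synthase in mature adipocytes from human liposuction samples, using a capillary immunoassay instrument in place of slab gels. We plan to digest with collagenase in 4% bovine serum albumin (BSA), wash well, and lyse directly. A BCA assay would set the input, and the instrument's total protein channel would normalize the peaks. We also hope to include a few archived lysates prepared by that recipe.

The most valuable change is to take BSA out of the entire isolation, including the digest. It can remain with human adipocytes after three extra washes. Your BCA assay and total protein channel will both count whatever remains, making the enzyme look less abundant. Changing instruments does nothing about protein already in the tube.

1. Make Krebs-Ringer-phosphate buffer at pH 7.4 with 0.05% collagenase I, 5 mM glucose and 50 µg/mL gentamicin, and no BSA.
2. Incubate the fat in it for 45–60 minutes at 37°C and pass it through a 250 µm filter.
3. Give the cells three washes in BSA-free DPBS containing 5 mM glucose and 50 µg/mL gentamicin.
4. On your first run, measure recovery and inspect the cells for breakage. Yield does not appear to suffer, but there is little evidence to go on.
5. Freeze the cells, then combine them 2:1 with 1% SDS containing protease and phosphatase inhibitors.
6. Heat for 5 minutes at 95°C, rock for 15 minutes at room temperature, and spin for 10 minutes at 14,000 rcf. Collect the aqueous phase.
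7. Assay the protein, dilute to suit the instrument's linear range and detergent limits, and normalize to total protein.

Check the archived lysates on an ordinary gel alongside 0.03–3 µg of purified BSA. Image total protein, probe for your enzyme, and probe a duplicate strip for BSA. Some antibodies give a false band near 60 kDa on blots, but your target is far larger, so loading is your main concern.

Include the old lysates only if albumin is a few percent of the load or less and pure BSA gives no target signal. Prepare every new sample without BSA.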